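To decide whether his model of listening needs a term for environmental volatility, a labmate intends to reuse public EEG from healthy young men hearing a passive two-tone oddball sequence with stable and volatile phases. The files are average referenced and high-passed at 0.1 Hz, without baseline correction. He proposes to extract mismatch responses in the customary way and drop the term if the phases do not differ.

He risks discarding a term that listeners' responses call for. On data processed like this, the customary five-repetition rule sometimes misses the larger mismatch response in stable phases, even when the overall response is strong. Before opening the waveforms, he should commit to labelling pitch changes as deviants whenever at least two identical tones precede them. Standards need that same minimum history and must be subsampled to equal the deviants at every preceding run length. He should base the modelling decision on the phase comparison from those matched trials.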